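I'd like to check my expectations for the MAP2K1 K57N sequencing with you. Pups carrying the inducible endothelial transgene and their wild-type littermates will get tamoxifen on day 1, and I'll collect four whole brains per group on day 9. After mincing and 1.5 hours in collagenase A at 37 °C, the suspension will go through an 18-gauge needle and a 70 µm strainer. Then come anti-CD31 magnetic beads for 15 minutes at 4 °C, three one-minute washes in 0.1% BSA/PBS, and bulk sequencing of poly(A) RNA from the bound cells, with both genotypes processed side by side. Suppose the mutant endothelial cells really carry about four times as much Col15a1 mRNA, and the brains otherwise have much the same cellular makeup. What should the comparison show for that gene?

The main thing to weigh is how much of the Col15a1 RNA on your beads will be endothelial. Collagenase can leave small vessel fragments with pericytes, smooth muscle, astrocyte endfeet and fibroblasts attached. Fibroblasts matter most here because they can express Col15a1 strongly. With similar cellular makeup and parallel processing, though, they should add a similar background to both genotypes, which would compress the difference without reversing it.

For a rough sense of scale, if other cells supplied 10% of the wild-type Col15a1 signal, your fourfold increase would read as 3.7-fold. At 30% it would read as 3.1-fold, and even at half it would be 2.5-fold. They would have to supply over two thirds to push it below twofold. After digestion, straining, CD31 selection and three washes, endothelial cells should greatly outnumber fibroblasts, so modest compression is more likely than losing the result.

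The 90 minutes at 37 °C will also induce immediate-early and stress genes, which deserves attention if you examine rapid MAPK targets such as Fos or Egr1. Col15a1 is not that kind of transcript. Collagen messages are generally fairly long-lived, and both groups get the same digestion, so an established fourfold difference should largely survive.

You should expect Col15a1 to be clearly higher in the mutant samples, at roughly three- to fourfold, or a log2 fold change of about 1.6 to 2. The plan is suitable as it stands. In the same data, comparing Cldn5 and Pecam1 with Pdgfrb, Dcn and Aqp4 will let you confirm that enrichment was similar between groups.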